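A fungus whose only copy of a gene has a repressible promoter can grow normally, yet be defective before any repressor is added. Switching the gene off then reveals only the remaining part of its role.

Likewise, one mouse Atf4 allele carries an insertion meant to be harmless until the enzyme Cre deletes the gene. The insertion itself disrupts splicing, so controls already lack the protein and deletion seems to do nothing. Both controls have travelled some or all of the way toward the treated state.

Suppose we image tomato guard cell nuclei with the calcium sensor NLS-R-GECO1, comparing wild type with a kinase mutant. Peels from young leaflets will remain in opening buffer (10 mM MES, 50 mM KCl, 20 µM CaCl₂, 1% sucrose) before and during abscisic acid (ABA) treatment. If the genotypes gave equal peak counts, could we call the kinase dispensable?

No untouched state is measured here either, and an active starting condition narrows any contrast. The buffer corresponds to the altered gene, and ABA to the repressor or Cre. Buffer-driven peaks in both genotypes could bury a real defect. Unlike an allele, however, a buffer can be changed on the microscope.

In Arabidopsis, 20 µM CaCl₂ triggers guard cell nuclear fluctuations even alongside 50 mM KCl. Suspect this in tomato, and test before concluding:

1. Open stomata in full buffer for three hours in light.
2. Compare 45-minute recordings with and without CaCl₂, including a vehicle switch.
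3. If omission quiets the nuclei, record five-minute baselines without added calcium.
4. Apply 20 µM ABA in that same solution, confirm that wild type responds, and compare the genotypes again.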